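Moss creeps into pots of grass left outdoors, and it has diseases of its own. Ecologists who add up all the soil DNA from "plant pathogens" can therefore misjudge the threat to their grass. An apparent treatment effect may rest on one fungus that probably infects the moss.

Blood tests have a comparable difficulty with ANGPTL3, a protein that blocks a fat-processing enzyme when assembled in threes. Serum seems to hold mostly inactive single chains. Ordinary antibody tests count both, overstating the active supply, so a test selective for assemblies is needed.

In each case, the measurement covers more than the investigator means by it.

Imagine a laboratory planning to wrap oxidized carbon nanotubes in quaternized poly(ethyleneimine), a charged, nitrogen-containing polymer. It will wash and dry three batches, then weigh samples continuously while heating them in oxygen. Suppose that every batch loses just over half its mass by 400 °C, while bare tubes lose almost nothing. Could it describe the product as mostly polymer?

Vanished mass is another catch-all category, and whatever slips into it is added to the intended substance. The polymer is the equivalent of the grass pathogens or the active protein. The nanotubes, being combustible, could be the moss fungus or the idle chains. A product that is mostly nanotube might then be advertised as mostly polymer, with all three batches in agreement.

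There is a twist peculiar to this material: the coating itself appears to make the tubes burn early. The evidence is indirect, but polymer estimates can be two to three times too high, and testing bare tubes cannot reveal it.

The laboratory should count nitrogen, which marks the polymer. Elemental analysis is needed on the washed, dry product, the starting tubes and the exact polymer used. Subtract the tubes' nitrogen percentage from each of the other two, then divide the product's excess by the polymer's to obtain the polymer fraction.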